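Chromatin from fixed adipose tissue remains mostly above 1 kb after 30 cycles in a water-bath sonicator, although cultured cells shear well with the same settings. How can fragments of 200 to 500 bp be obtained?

Isolate clean nuclei before sonicating. The likeliest cause is carryover of lipid and matrix, which makes shearing much less efficient than in cultured cells. Dounce about 100 to 200 mg of fixed tissue in several milliliters of cold hypotonic buffer with 0.5% NP-40 and protease inhibitors, pass it through a 100 µm strainer, and spin at 1,000 g for 5 minutes. Remove the fat layer, move the pellet to a fresh tube so that lipid on the walls stays behind, and wash twice. Check for free nuclei with DAPI.

The next suspect is overfixation. Mince to 1 to 2 mm, fix in fresh, methanol-free 1% formaldehyde for 8 to 10 minutes at room temperature, and quench with 125 mM glycine. Keep the tubes rotating, since the pieces float. Alternatively, isolate nuclei first and fix those for about 5 minutes, which gives more even crosslinking but can lose transiently bound factors.

The lysate may also be too concentrated or the buffer too mild. Lyse 1 to 3 million nuclei for 10 minutes in 100 to 300 µl of 1% SDS, 10 mM EDTA and 50 mM Tris at pH 8, using the recommended sonication tubes. Avoid long spells on ice, which precipitate SDS, and dilute to 0.1% SDS before immunoprecipitation.

To distinguish these causes, prepare washed nuclei from tissue fixed for 5 and 10 minutes, and sample after 10, 20 and 30 cycles of 30 seconds on and 30 off, alongside your current preparation. If both improve, cleanup or lysis was probably limiting, whereas improvement only at 5 minutes implicates fixation. Treat with RNase and proteinase K, reverse crosslinks at 65°C and purify before sizing, because crosslinked chromatin runs misleadingly large.

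If fragments remain long, titrate micrococcal nuclease on the nuclei before adding SDS and finish with a few sonication cycles, or use a focused ultrasonicator. Going far beyond 30 cycles tends to damage epitopes for little gain.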